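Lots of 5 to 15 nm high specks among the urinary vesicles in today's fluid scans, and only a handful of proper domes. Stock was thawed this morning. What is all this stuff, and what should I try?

They are most likely co-isolated urinary protein, especially uromodulin (Tamm-Horsfall protein), perhaps mixed with debris from thawed vesicles. Height alone won't identify them, but I'd consider these causes in order.

1. Protein reaches the surface faster than vesicles and occupies the binding sites. Uromodulin also forms filaments that trap vesicles, so look for beaded strands. Clean the stock by size exclusion and keep the early fractions. If filaments are plentiful, first treat a portion with DTT (published protocols use up to 200 mg/mL for 5 to 10 minutes at 37 °C), bearing in mind that this can alter surface proteins.
2. Vesicles have broken during thawing or on the substrate. Ruptured ones leave flat patches about 5 nm high, or taller with protein. Try a fresh or never previously thawed aliquot and a tenfold more dilute adhesive coating, and never let the surface dry. If you couple by EDC/NHS to a partly hydrophobic gold monolayer, which may flatten or break vesicles, see whether polylysine/glutaraldehyde on mica gives more domes.
3. The buffer or coating is contributing particles, as polylysine and aminosilanes can. Make fresh solutions and filter the buffer at 0.1 µm or finer.
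4. The tip is squashing or dislodging vesicles. Work near 100 pN or at the gentlest stable tapping setpoint, then zoom out to check for a swept square.

Start by lowering the force and imaging a blank substrate with buffer alone, since both checks are quick. If the blank is clean, treat some stock with 0.1% Triton X-100 before deposition, alongside a detergent-only control. Membrane material should largely disappear, while most protein remains. Detergent can also change adsorption, so confirm by imaging the early and late column fractions.

Your missing domes may also be in the precipitate that forms in thawed urinary samples, so warm briefly to 37 °C and mix well before any clearing spin. If they stay scarce, check the concentration by NTA and try capture on anti-CD9 or anti-CD63. Set a height cutoff of about 15 to 20 nm before counting, and report the specks separately.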